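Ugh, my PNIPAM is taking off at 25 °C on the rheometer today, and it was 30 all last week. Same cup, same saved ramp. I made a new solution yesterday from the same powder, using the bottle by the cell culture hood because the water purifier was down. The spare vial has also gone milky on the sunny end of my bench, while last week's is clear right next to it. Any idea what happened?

That bottle was probably PBS or another salt solution. Salt lowers PNIPAM's transition by a few degrees, and your two vials show that the change is in the solution.

- Check the label and conductivity. PBS reads around 15 mS/cm, against a few µS/cm or less for purified water.
- Without a meter, dry a drop from the bottle on a slide and look for a salt crust.
- If it really is water, warm both vials in one bath to exclude uneven sunlight, then check your weighing and remake in clean glassware.

The quickest fix is a fresh batch in unopened cell culture grade water, dissolved overnight in the fridge. If powder is scarce, dialyze the salty batch against cold water and freeze dry it.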